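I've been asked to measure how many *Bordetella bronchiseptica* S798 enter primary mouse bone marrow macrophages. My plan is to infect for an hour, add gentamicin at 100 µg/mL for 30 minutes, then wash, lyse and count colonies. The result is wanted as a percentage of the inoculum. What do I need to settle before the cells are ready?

My dose needs checking. Anecdotally, clearing S798 in 30 minutes takes about 1 mg/mL. J774A.1 macrophages yield only around 0.01% of the inoculum. Primary cells may differ, but at anything like that level, a few outside survivors would inflate my count.

I'll expose the full inoculum, in cell-free assay medium, to 0, 0.1, 0.3 and 1 mg/mL for 30 minutes, then wash and plate everything. Leaky macrophages admit gentamicin, so I also need lactate dehydrogenase release near uninfected levels. Provided the untreated bacteria grow, I'll take the lowest dose that leaves no colonies.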